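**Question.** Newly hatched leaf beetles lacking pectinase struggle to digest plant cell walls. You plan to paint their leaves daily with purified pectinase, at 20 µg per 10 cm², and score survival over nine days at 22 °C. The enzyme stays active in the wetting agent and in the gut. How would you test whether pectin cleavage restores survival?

**Model answer.** Destruction of the enzyme after swallowing is the obvious concern, but it remains active in the gut. The harder problem is that supplying an activity also means supplying material. A comparison with nothing credits the activity with whatever the material does. In yeast with disturbed lipid synthesis, for instance, the membrane-binding protein α-synuclein forms seemingly distinctive spots, yet an inert fluorescent protein anchored to membranes does so too.

Here the material is exposed protein, offered to larvae whose usual protein is walled in. Testing against vehicle alone would exaggerate the benefit of cleavage.

Even this tiny dose of inactive protein partly rescues such larvae, probably by feeding them. I would run vehicle, active enzyme, boiled enzyme confirmed inactive, and serum albumin, with identical wetting agent and every protein at 20 µg per 10 cm². I would plan for intermediate survival in both protein controls. Active versus boiled estimates catalysis, and albumin versus vehicle estimates the general protein benefit.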